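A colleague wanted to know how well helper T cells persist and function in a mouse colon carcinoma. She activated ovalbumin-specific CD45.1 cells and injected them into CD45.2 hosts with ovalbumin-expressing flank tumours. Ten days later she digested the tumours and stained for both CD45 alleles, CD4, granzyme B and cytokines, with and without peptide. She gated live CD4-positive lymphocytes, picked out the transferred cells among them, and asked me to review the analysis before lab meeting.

The gates need reordering. Activated donors facing persistent antigen can yield many CD4-negative cells within a week. These tend to carry more granzyme and kill better, while making IFN-γ and TNF-α together less often. Her first lineage gate would discard them, lowering the count and granzyme signal and inflating the polyfunctional percentage.

She should select live singlets and then all CD45.1-positive events, placing the boundary with tumour-bearing mice that received no cells. That population gives her overall results. Only then should she divide it by CD4, taking proportions from the tubes without peptide, because restimulation can itself lower CD4. Counts, granzyme B and cytokines belong in the report for the whole population and both subsets.

To verify the recovered cells, she should confirm TCRβ expression, a peptide response, and the absence of CD8, B-cell, NK, myeloid and erythroid markers.

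The evidence for this effect is limited to one receptor specificity in mouse melanoma, so her carcinoma may differ. Regating will tell her. If almost every donor retains CD4, her original figures will barely change.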